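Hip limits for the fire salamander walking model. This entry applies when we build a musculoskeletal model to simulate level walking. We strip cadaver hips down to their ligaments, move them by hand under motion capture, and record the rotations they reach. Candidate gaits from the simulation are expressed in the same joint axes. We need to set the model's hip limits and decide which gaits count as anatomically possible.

Do not automatically discard gaits outside the cadaver range. In at least one fire salamander, ordinary walking reads about 20° more extended than pooled hips from other individuals. Whether that is real motion or measurement offset is unknown.

1. Pool several hips, screening for leftover muscle and sparse sampling. One restricted hip can inflate the spread and make an excess look like normal variation.
2. Compare both flexion-extension endpoints, because similar totals can hide a shift.
3. Before raising torques or widening limits, check alignment. Have a colleague use the existing scans to independently redo the pelvic registration and any X-ray alignment, for the disputed pose and the nearest cadaver pose. Shared axis definitions do not exclude an offset.
4. If the excess disappears or lies within the difference between repeats, hold it against neither gait nor limit.
5. If it remains, try comparing the gait with whole strides from living animals.

Keep a gait about 20° over as unconfirmed. Discard only for interpenetrating bones, disarticulation or a far larger gap from the screened pool.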